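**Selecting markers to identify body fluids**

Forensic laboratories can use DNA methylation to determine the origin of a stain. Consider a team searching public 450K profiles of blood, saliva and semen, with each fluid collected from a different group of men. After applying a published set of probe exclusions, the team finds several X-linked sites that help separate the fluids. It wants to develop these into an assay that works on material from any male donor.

A useful marker must track the fluid regardless of the donor's genotype. When fluids come from different people, a variant beneath a probe can imitate a tissue difference, and published exclusions do not guarantee protection on X. Of the two widely used Chen 2013 lists, for example, the cross-reactive one reaches both sex chromosomes while the polymorphic one reaches neither. Heavy losses across the array thus say nothing about X screening.

The team should separate its exclusions by source, assign chromosomes from the manifest and count each source's distinct probes. Any variant list without X entries needs supplementing with a recent annotation that has them. Ideally, this flags variation at the extension site or within the probe's last five bases. A minor allele frequency threshold of 1% typically marks some 150–180 X probes. Marker selection is then repeated, with the annotation version, threshold and removals documented.

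Passing this filter does not prove that a probe is unaffected. For donors from populations sparsely represented in variant references, candidate markers' fluorescence intensities also need inspection for genetic artifacts.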